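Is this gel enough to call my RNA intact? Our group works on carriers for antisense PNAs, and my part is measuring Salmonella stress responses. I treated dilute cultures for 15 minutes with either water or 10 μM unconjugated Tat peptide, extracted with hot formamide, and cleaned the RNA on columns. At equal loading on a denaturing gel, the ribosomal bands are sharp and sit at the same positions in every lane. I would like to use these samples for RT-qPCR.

Sharp, aligned bands arise when the abundant ribosomal RNAs keep their normal lengths through treatment and extraction, so that each species travels together through the gel. Degradation produces fragments of many lengths, which weakens those bands and spreads signal beneath them. What you describe is the ordinary appearance of intact RNA.

Hot formamide does cause trouble in a closely related experiment. When cells have received Tat joined to a PNA, it can shift the apparent sizes of 23S and 16S despite column cleanup, and a comparison with lysozyme lysis is then needed. Your cells received only unconjugated Tat or water. There was no conjugate in any culture, and your matching band positions are what I would expect.

So yes, accept these preparations and keep your extraction method for this experiment. Remove residual DNA with DNase, measure the concentrations, and reverse transcribe equal amounts. Include the usual controls without reverse transcriptase and without template, and normalize to reference genes that stay stable under your treatment.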